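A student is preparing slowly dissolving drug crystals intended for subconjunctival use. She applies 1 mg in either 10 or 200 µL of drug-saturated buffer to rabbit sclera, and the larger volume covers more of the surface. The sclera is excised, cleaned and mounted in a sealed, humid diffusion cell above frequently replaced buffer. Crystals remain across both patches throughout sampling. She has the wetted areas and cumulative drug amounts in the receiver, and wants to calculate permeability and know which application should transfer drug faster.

Drug crosses sclera at a rate proportional to contact area and the difference in dissolved concentration. In a living eye, wider spread may also increase removal by conjunctival blood and lymph, so a compact depot can deliver more at the same dose. This tissue is excised and mounted in a sealed cell. It has no circulation or drainage, and ordinary diffusion analysis applies.

Provided dissolution keeps pace with transport, the remaining crystals hold the donor fluid near its solubility S, while buffer replacement keeps the receiver near zero. Flux per unit area is then PS, where P is permeability. Over wetted area A, the cumulative amount at steady state is M = PSA(t − lag time).

She should plot M against time, fit the straight portion and calculate P = slope/(SA) for each cell. The larger application should transfer drug faster, roughly in proportion to its area, although sideways diffusion adds a little around a small patch. She can go ahead with 200 µL for the stronger signal and report permeability in the usual way.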